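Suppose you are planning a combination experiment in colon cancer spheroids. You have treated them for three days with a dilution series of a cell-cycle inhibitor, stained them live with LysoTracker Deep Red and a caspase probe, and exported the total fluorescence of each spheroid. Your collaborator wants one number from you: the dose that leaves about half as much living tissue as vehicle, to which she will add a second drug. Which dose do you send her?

These totals come from dye collecting in each spheroid's living outer layers, so they fall with viable tissue, much as ATP does. You may expect senescence to produce a peak, but arrested spheroids are only slightly brighter, and their smaller size outweighs that. Divide each background-corrected Deep Red total by the vehicle average, fit a descending curve, and find where it crosses 0.5. Going by caspase could put your dose severalfold too high. Evidence across models is thin, so confirm that dose with ATP before you send it.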